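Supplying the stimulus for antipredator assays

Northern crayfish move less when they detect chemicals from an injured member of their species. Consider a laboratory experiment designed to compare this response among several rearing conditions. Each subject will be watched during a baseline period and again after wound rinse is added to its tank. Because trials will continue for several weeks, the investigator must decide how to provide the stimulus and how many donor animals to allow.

The traditional answer is one freshly killed donor per day, on the grounds that alarm cue is lost on freezing. For northern crayfish cut-site rinse, that practice can use more animals than necessary. After approximately a month at −20°C, the rinse still reduces movement, even at a dilution of one donor per 10 L. The more testing days a batch covers, the more donors it saves.

Preparation starts with at least three euthanized donors, among them both males and females. Each is cut across the palm of each claw and between abdominal segments 1–2, 3–4 and 5–6. Every cut exposes two faces, and each face is flushed with 10 mL of water, for a total of 100 mL per donor. The rinse is filtered, pooled and frozen without delay in daily aliquots, which are held at −20°C for up to about a month.

For use, an aliquot is thawed and diluted to one donor per 1–10 L. It is added within 3.5 hours at 20 mL per 10 L of tank water. Further dilution is unwise, because animals stop responding at around one donor per 100 L.

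The evidence extends only to laboratory movement assays in one population. Fresh cue remains the default, pending validation, for other populations or species, pure hemolymph, whole-body crush, longer storage, refreezing, predator learning and fieldwork.

Laboratories also differ in the results they obtain, which makes a local check the essential step. Give separate groups water, thawed rinse of the planned age and dilution, or equally diluted fresh rinse. Keep subjects active with food odour before both observation periods, and express time moving relative to each subject's baseline.

When neither rinse has an effect, review the dose and assay. When thawed rinse falls short, reduce its dilution or retain fresh cue. When it is as effective as fresh and more effective than water, conduct the experiment with frozen stock.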